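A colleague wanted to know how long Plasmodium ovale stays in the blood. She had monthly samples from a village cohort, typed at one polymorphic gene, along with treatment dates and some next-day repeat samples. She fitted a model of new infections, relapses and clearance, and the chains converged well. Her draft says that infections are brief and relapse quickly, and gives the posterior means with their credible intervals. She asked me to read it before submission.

The draft treats the error as equally likely in either direction, but both estimates are probably too short. A relapse can carry the original allele, so one long infection resembles several brief ones joined by relapses. In vivax simulations, this kind of model favors the split history and underestimates both duration and time to relapse. Good convergence, informative priors and narrow intervals do not exclude that. The evidence comes from one model family with constant relapse rates and detectability, so she needs to test it for ovale.

I recommend these revisions.

1. Retain genotype acquisition rates, per-sample detectability, and relapse and liver-clearance rates. Use Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Sample infection and clearance times with the parameters by MCMC, accounting for treatment and prophylaxis.

2. Build the detectability prior from the next-day repeats.

3. Above all, simulate this cohort over a grid of durations, shapes, detectabilities and relapse rates, reaching several times the fitted duration. Refit with the same priors and plot estimates against truth. Every true duration that produces an estimate like hers remains plausible.

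4. Repeat that check for any comparison species. Even falciparum, which is usually recovered well, comes out short when detectability is low or k is small.

5. Count runs of consecutive positives, refit without relapses, and refit with alternate visits removed to see whether spacing matters. Mostly isolated positives and a similarly short no-relapse estimate would support brief infections, although missed detections also break up runs.

6. Unless the simulations recover long durations, rewrite the conclusion: "Our estimate is a probable lower bound on the mean duration detectable by genotyping. The true mean may lie well above the credible interval, and relapse frequency is probably overstated." Give individual recurrences only probabilities of being relapses, and make no claim from this fit alone that ovale clears faster than falciparum.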